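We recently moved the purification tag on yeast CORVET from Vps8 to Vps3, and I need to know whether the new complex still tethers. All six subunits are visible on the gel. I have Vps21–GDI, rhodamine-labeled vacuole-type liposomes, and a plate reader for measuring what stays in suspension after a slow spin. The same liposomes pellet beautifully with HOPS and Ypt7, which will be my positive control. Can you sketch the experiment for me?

Running this as it stands could convict a harmless tag. HOPS is forgiving about lipids, so its success cannot certify those liposomes for CORVET, which wants roughly 10 mol% PI3P instead of the customary 1–2.

First, prepare a batch in which PI3P displaces some PC. Per 100 nmol of lipid, use 10 nmol long-chain PI3P, 37.6 dilinoleoyl PC, 18 dilinoleoyl PE, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 18 soy PI, 8 ergosterol, 1 diacylglycerol and 1 rhodamine-PE. Abundant PI3P is insufficient if you strip this down to PC/PE or switch to palmitoyl-oleoyl chains.

Next, load the extruded 100 nm vesicles with Vps21 at 1:1,000 protein to lipid (1 mM GTP, 20 mM EDTA, 30 °C, 30 minutes), finishing with 25 mM magnesium chloride.

Finally, compare both tagged complexes at 100 nM on 0.17 mM lipid, including no-Rab and buffer controls. Allow 10 minutes at 27 °C, centrifuge for 5 minutes at 2,500 × g, and score the fraction of fluorescence lost from suspension.

Support for the exact percentage is thin, so titrate PI3P if both complexes perform poorly.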